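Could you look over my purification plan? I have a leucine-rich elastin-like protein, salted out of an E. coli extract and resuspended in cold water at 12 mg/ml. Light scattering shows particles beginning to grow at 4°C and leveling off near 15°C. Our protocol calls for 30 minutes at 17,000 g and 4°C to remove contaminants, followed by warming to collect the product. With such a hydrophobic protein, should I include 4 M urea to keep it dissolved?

Adding urea is the usual precaution, but 4 M can push the transition beyond practical warming temperatures, preventing collection. Your protein is only starting to aggregate, so most can stay in the supernatant. Keep it in water and shorten the cold spin first. Expect to lose roughly a fifth in brief spins and a third in 30 minutes. Those estimates rest on one construct, so spin aliquots for 2–30 minutes and calculate loss as pelleted product divided by total product, using volume- and dilution-corrected gel bands. Choose the shortest spin that clears contaminants.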